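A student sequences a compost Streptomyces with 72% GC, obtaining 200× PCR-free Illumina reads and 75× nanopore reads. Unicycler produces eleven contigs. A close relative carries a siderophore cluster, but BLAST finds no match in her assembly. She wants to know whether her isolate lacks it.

**1. Why does the usual BLAST search fall short?**
It searches only assembled sequence. Unicycler inherits gaps in its Illumina graph, so at extreme GC whole clusters can vanish despite deep PCR-free sequencing.

**2. What should she do?**
She should assemble the nanopore reads alone, polish with Illumina reads, and align both assemblies and the cluster as nucleotides. Absence requires agreement between the long-read assembly and raw long reads.

**3. Is sequence always lost?**
No. Losses can exceed a tenth of a genome, but labs report mixed results, so she must check her own isolate.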